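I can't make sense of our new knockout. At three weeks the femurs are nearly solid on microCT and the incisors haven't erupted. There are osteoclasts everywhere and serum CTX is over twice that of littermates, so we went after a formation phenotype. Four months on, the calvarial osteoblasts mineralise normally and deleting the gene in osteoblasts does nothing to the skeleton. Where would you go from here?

I'd go back to the osteoclasts. Solid femurs and unerupted incisors strongly suggest osteopetrosis, here with plentiful but ineffective cells. CTX can be this high even when each cell barely resorbs, probably because the enlarged bone surface carries so many.

1. Make the call with a direct resorption assay. Culture knockout and littermate splenocytes, since marrow will be scarce, on bone with about 25 ng/ml M-CSF and 50 ng/ml RANKL. Compare pit area per osteoclast.
2. Stain existing sections with safranin O. Retained cartilage cores support failed resorption.
3. If pits fail, check actin rings, acidification and ruffled borders. If they're normal, suspect the bone environment.
4. If you repeat CTX, use matched feeding and serial dilutions. Dividing by TRAP5b gives only supporting evidence, because the same defect may reduce TRAP secretion and leave the ratio normal or high.

Confirm with LysM-Cre or Ctsk-Cre on your floxed line, or neonatal rescue with wild-type marrow. Meanwhile, give the toothless pups soft food.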